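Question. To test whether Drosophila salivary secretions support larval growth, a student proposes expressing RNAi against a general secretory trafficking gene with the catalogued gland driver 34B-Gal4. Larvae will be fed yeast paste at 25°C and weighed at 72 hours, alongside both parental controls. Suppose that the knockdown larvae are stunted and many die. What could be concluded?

Model answer. The effect is measured in the whole animal, but its location is inferred from one label. Labels are often shared by cell types outside the original description, so the intended type acquires properties belonging to others. Antibody beads for mouse astrocytes, for instance, also collect myelin-lineage cells, probably through a shared antigen, and their transcripts get attributed to astrocytes.

Here, impaired secretion in any tissue expressing 34B would be charged to the glands, overstating their role. There are grounds for suspicion: with the death gene hid, 34B gives no surviving larvae, as do AB1, C147 and T155, probably owing to expression in vital tissues. Whether this RNAi harms those tissues is unknown. The student could conclude only that knockdown somewhere in the 34B pattern impairs growth.

She should repeat it with GawB-derived hsp70-Gal4, which is constitutively active in the glands without heat shock. Animals must stay below 30°C to avoid general induction. She should first confirm gland-only nuclear GFP, and check that UAS-hid removes the glands while allowing pupariation on fresh, moist yeast paste. That is a stringent test, although it cannot exclude expression in dispensable tissues. Stunting that persists with this driver would be much better evidence for a gland role.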